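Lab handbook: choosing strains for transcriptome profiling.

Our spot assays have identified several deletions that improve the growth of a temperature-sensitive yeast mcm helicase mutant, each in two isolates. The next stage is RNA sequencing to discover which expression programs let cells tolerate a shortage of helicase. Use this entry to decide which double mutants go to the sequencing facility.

1. Blot every candidate before submitting RNA. Grow the scored isolates, single mutant and wild type permissively, shift until the single mutant's Mcm subunit is depleted, and probe it alongside a loading control. Duplicate isolates are no safeguard, because replication mutants can repeatedly generate and select suppressors.

2. Remove isolates with restored protein from the tolerance comparison. Their profiles could reflect a replenished helicase, which we would mistake for adaptation to its absence. If the subunit is stable in the single mutant, choose on genetic evidence.

3. Test a second deletion specific to each pathway. If it fails to help, that pathway is a poor basis for interpreting expression changes.

4. Dissect new tetrads and blot rare survivors, since these may be suppressed. A degron can check the interaction independently.

5. Backcross, complement and sequence the mcm allele. Deletions can themselves alter abundance, and some suppressors leave the blot unchanged.

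6. Submit strains whose protein remains low and whose rescue tracks the deletion, reverses on complementation and is shared by related deletions. These can address how cells tolerate the shortage.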